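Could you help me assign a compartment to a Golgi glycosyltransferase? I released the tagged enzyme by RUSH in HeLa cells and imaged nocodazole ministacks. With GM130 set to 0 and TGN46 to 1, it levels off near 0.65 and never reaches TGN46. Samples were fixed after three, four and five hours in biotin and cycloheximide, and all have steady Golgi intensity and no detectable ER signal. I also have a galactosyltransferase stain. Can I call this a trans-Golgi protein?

The usual approach is to compare the protein's fluorescence centre with those of known markers, and its flaw is that a centre can fall between two separate pools. That matters roughly 25–40 minutes after RUSH release, when cargo still arriving at the cis face can average with cargo in the trans-Golgi network (TGN) and mimic a trans position.

Your samples were taken hours after release, with synthesis blocked and the ER drained. There is no incoming wave to pull the centre backwards, so the ordinary comparison is appropriate.

1. Correct chromatic shifts using multicolour beads, and subtract background in each channel.

2. Select isolated, unsaturated ministacks whose GM130 and TGN46 signals are clearly separated. Choose them from the marker channels so that the enzyme's appearance cannot influence you.

3. Calculate each channel's centre as ΣIᵢxᵢ/ΣIᵢ, where Iᵢ is pixel intensity and xᵢ is position along the marker axis.

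4. Subtract the GM130 centre from the enzyme centre, and divide by the distance from GM130 to TGN46. Treat galactosyltransferase the same way, making sure that its antibody does not recognise your construct.

5. Compare the two enzymes' positions and profile widths. Summarise by cell and by independent experiment, and give a confidence interval for the difference.

6. Compare dim and bright cells, because overexpression can shift a Golgi enzyme's distribution.

If your protein tracks galactosyltransferase at all three times, report that the tagged enzyme is centred on the trans-Golgi. Results on ministack positioning are mixed between laboratories and may not transfer to every system, so check what 0.65 means against your own stain.

You do not need a longer chase, electron microscopy or a furin cleavage reporter for that statement. Those tests become useful when an early plateau is being used to argue that secreted cargo skips the TGN. Your measurement describes where a resident settles after delivery has finished.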